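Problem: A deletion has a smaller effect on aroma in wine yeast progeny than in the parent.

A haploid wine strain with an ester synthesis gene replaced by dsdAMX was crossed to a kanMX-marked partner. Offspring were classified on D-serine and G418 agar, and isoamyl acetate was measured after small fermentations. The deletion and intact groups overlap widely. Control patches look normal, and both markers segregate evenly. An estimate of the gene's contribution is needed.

Action: Confirm the dsdAMX locus in every fermented stock by colony PCR, including D-serine negatives. Combine flanking, cassette and native-gene primers so each allele yields its own band size. Retest conflicts from single colonies, then regroup the strains.

Reason: D-serine scoring can misclassify many more strains than G418 scoring, pulling group means together. Controls cover few backgrounds, and opposing errors preserve even segregation. Other segregating genes could also explain the overlap, and typical error rates are poorly known, so count your own mismatches before trusting plates alone.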